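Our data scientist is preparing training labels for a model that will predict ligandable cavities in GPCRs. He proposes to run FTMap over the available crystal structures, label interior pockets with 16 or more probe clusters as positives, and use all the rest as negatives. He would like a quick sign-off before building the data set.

Stop short of labeling any pocket negative on its count alone. The 16-cluster rule comes from soluble proteins and fails a sizeable minority of real GPCR allosteric sites, so the model would learn to reject them. Instead, flag interior pockets in each structure's top three by either FTMap or FTSite, where known sites usually fall, along with those reaching 16. Exclude orthosteric and lipid sites. Ranking's false-positive rate has not been compared with the cutoff's, so send flagged pockets for testing and assign labels from experimental binding evidence.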